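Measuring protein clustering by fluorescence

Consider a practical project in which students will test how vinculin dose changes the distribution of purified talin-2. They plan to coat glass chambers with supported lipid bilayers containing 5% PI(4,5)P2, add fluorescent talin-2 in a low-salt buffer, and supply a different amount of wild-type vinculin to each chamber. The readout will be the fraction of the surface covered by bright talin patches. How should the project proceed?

The choice of vinculin depends on where condensation is to take place. In crowded, low-salt solution with no other activator, talin-2 forms droplets with full-length vinculin disrupted at both head–tail contacts, and wild type is ineffective. This project, however, takes place on a supported bilayer with 5% PI(4,5)P2. On that surface wild-type vinculin clusters talin-2, and no crowder is needed. The planned protein is therefore appropriate, and the work follows an ordinary titration.

Begin by forming the bilayers on thoroughly cleaned glass, using one batch of vesicles for all chambers. Rinse away the excess without exposing the surface to air. Confirm that the membrane is continuous and fluid, for example by bleaching a trace of fluorescent lipid and watching it recover. Defects can trap protein and resemble clusters.

Next, add the same concentration of talin-2 to every chamber, allow it to bind, and record baseline images. Talin is the right protein to label, because SNAP-labelled vinculin can alter condensation on membranes.

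Then add unlabelled vinculin across the chosen range, giving one chamber storage buffer alone. Equalise the amount of storage buffer in all the others. Salt can itself open talin and promote condensation, so it must not rise along with the vinculin dose.

After a fixed incubation, image several fields per chamber with unchanged illumination and exposure. Subtract the background, correct for uneven illumination and apply the same threshold rule to every image. Coverage is the area above threshold divided by the total membrane area examined.

Finally, repeat on independently prepared bilayers and plot coverage against vinculin concentration, treating each bilayer as one replicate. Patches that increase over the buffer-only chamber can be read as vinculin-dependent clustering. The students should carry out the series with wild-type vinculin as planned.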